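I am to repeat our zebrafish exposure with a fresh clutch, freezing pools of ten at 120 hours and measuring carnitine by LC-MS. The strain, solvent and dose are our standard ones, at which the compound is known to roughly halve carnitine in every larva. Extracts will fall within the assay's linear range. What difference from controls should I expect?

Each tube merges ten animals, and a merged reading understates a response when some contributors don't share it. Cultured cells do this: those that stop dividing under stress survive better, masking the losses among cells counted with them.

For an unfamiliar exposure I would therefore score and extract larvae singly. One in 500 µL can yield as many filtered features as ten on a sensitive Q-TOF, though labs' results vary and I would have to check ours.

But masking needs unequal responders, and here every larva falls by about the same proportion. Ten halved amounts make a halved total. I'll pool as planned and expect about half the control signal.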